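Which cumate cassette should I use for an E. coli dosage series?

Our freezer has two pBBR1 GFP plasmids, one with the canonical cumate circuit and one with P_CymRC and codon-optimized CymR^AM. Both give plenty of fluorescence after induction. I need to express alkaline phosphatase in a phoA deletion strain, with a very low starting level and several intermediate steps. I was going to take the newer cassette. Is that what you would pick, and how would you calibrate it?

Take the newer cassette, but undo its two repressor substitutions. S110G and A171V make CymR^AM more sensitive to cumate at the price of higher background and fewer usable intermediate doses, even in E. coli. Restoring Ser110 and Ala171 while keeping P_CymRC and the optimized gene gives CymR^GV, which should leak less than either freezer plasmid.

Confirm this with all three side by side, since the evidence is limited to pBBR1 in two species. Reciprocal residue swaps can help explain an unexpected order.

For calibration, use solvent alone and 2, 5, 10, 25, 50, 100 and 200 µM cumate, adding higher doses if the signal keeps climbing. Expression is (fluorescence − blank fluorescence)/(OD600 − blank OD600). Evaluate background, top output and graded span separately.

Follow with a western blot of uninduced cells, then a phosphatase assay against the enzyme-free mutant, which can expose leak that GFP and blots miss. If that activity matters, try one integrated copy and reassay. For physiological work, also compare empty-circuit and circuit-free plasmids with and without cumate.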